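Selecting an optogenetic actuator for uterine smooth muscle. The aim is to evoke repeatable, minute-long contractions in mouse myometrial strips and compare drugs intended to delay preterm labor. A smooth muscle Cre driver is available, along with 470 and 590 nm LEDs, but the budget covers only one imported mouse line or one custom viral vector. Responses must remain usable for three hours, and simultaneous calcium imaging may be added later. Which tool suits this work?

I would import the Cre-dependent ChR2(H134R)-EYFP line Ai32. This opsin is well established in smooth muscle, suits your 470 nm LED and leaves room for a red calcium indicator. A mouse line also gives more uniform, reproducible expression than viral delivery to myometrium, particularly as the uterus grows during pregnancy.

Check your driver before ordering. The widely used original Myh11-CreERT2 transgene is Y-linked, so it is of no use in females. With other inducible drivers, give tamoxifen several weeks before mating, because it disrupts pregnancy and affects the uterus.

These are reasonable starting conditions:

- Use thin longitudinal strips from a fixed gestational day, since excitability changes sharply near term.
- Deliver 60 second trains of 20 to 100 ms pulses at 1 to 5 Hz. Pulsing mimics natural bursts and limits heating.
- Record light-response curves from about 0.01 to 3 mW/mm², with and without 1 µM nifedipine. In arteries, sustained bright light alkalinizes cells and bypasses L-type channels, apparently through calcium entry via ChR2. The curves will show whether your strips have a similar bypass, which would make calcium channel blockers look weak.
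- Rest strips for about five minutes between trains, and test drugs against a submaximal response that nifedipine blocks by at least 95%.
- Measure force integral, allowing for spontaneous activity. Confirm three-hour stability with vehicle, and include Cre-negative strips and light-protected nifedipine as controls.

For calcium imaging, choose a red dye such as Cal-590 or Calbryte 630, whose excitation barely activates ChR2. Fluo-4 and GCaMP excitation would stimulate the tissue, and their emission overlaps EYFP.

The main alternative is a step-function opsin, such as ChR2(C128S/D156A), switched on by a brief 470 nm pulse and off at 590 nm. It is attractive if light exposure must be minimal, for example with photolabile drugs. However, it would probably require the custom vector, sustained depolarization may inactivate calcium channels, and excitation of a red dye would tend to switch it off. ReaChR penetrates thick tissue better with amber light, but thin strips gain little and most imaging wavelengths activate it.

If Ai32 contractions fade within the minute, lower the pulse frequency and lengthen the rest before increasing the power. Recheck nifedipine block after any increase.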